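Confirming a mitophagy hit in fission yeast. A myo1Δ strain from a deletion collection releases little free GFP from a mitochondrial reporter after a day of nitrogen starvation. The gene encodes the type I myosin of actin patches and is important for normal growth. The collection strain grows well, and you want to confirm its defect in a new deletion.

Expect the remake to be sicker, because collection strains can acquire suppressors that restore growth. In budding yeast, severe actin-patch mutants die extensively in overnight rapamycin, making cleavage unreadable at any culture size. Starved fission yeast may differ, so check. Spot the parent, collection strain and fresh deletions at permissive and high temperatures. Sensitivity in only the fresh deletions suggests suppression. Count their dead cells early and late in starvation. If many die, deplete Myo1 with an auxin-inducible degron, confirm its loss, and score an early mitophagy step, since acute depletion can also kill overnight.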